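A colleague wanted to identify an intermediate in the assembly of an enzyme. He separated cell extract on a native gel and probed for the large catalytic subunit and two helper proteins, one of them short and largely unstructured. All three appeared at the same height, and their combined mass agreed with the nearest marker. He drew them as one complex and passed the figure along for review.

The drawing is premature. A small unstructured helper can push its complex far above the summed mass, while its own oligomers reach this band unaccompanied. He should run each purified protein alone at several concentrations, plus verified reconstituted complexes, beside the extract, then probe whole lanes. If the three-part standard runs higher and the helper alone reaches the band, he should draw that helper separately. Any membrane protein standard needs matching detergent and lipid first. Findings differ between laboratories, so he should test this on his own gels and confirm contacts by co-immunoprecipitation.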